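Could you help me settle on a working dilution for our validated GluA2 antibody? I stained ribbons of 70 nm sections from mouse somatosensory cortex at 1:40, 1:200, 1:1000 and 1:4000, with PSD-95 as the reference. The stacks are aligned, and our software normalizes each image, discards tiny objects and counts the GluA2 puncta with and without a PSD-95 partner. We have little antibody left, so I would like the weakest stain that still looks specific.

Choose by detected synapses per µm³. At each dilution, divide the paired detections by the imaged volume, and take the weakest stain that preserves this density. Accept a loss only for a substantial gain in synaptic fraction, meaning paired detections divided by all GluA2 puncta.

With processing like yours, that fraction tends to stay flat over a hundredfold dilution because synaptic and nonsynaptic puncta vanish together. Your 1:4000 stain could look equally specific while finding two- to eightfold fewer synapses. The evidence is limited, so plot both measures. Use fraction mainly for comparing different antibodies.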